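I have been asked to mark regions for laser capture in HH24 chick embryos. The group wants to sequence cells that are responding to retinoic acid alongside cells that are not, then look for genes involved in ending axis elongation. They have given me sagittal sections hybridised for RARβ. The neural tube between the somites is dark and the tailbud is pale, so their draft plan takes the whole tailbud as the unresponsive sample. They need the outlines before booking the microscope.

Those labels determine the entire gene list, and the draft would put responding cells in both groups. By HH24 the tailbud makes retinoic acid and has lost the degrading enzyme Cyp26a, yet RARβ barely registers the activity. The dark trunk tells me only that the probe works.

I will draw the outlines from sections probed for Crabp2. It carries DR1/DR2 response elements where RARβ has DR5, a plausible but unproven reason for their different behaviour. I expect signal in mesoderm progenitors and the neural part of the chordoneural hinge, with the distal notochord spared.

The evidence for this marker is qualitative, so I will check it before we pay for sequencing. I will culture matched HH19-22 tailbuds for 24 hours with vehicle, 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram to block synthesis, then develop the stains together. Regions that fade under inhibition can be labelled responsive. Unstained regions will be labelled only as Crabp2-negative, since this gene may have blind spots too.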